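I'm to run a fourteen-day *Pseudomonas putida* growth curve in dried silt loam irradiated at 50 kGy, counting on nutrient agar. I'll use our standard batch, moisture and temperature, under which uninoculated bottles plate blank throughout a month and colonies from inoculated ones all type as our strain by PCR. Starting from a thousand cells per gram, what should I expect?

I'd be treating a killed background as zero, which is risky whenever a remnant can build up again. In dried soil, *Deinococcus* can outlast doses like this, and survivors multiplying after rewetting would be counted as inoculant.

That requires organisms that regrow under my conditions and form colonies on my plates. This batch yields none over twice the length of my run, and the colonies in inoculated bottles have the right identity. My zero is a measured one, so nonselective counts are adequate and autoclaving would only alter the soil. I expect a rise to a plateau if the soil supports the strain, and I'll count the colonies as ours.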